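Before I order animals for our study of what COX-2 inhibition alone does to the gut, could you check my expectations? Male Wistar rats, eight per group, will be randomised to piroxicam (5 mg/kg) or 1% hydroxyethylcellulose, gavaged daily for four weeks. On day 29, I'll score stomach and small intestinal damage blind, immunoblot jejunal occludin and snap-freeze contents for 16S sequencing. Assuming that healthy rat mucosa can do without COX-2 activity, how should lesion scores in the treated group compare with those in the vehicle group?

Let's start with what a lesion score responds to. It records mucosal injury, whichever enzyme was blocked. If COX-2 is dispensable and we inhibit only COX-2, both groups should score near zero.

But piroxicam is a nonselective NSAID that also inhibits COX-1, the main source of protective mucosal prostaglandins. Could our dose be low enough to escape that? It is very unlikely, because 5 mg/kg daily is in the ulcerogenic range for rats. The drug is also long-acting and recirculates through bile, repeatedly exposing the small intestine. We would therefore see damage even if losing COX-2 alone were harmless, and the occludin and 16S results would be confounded too.

Would a selective replacement such as rofecoxib also reach COX-1 with repeated dosing? Its selectivity margin is wide and little accumulation is expected in rats, so that is unlikely at 5 mg/kg.

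As written, we should expect higher lesion scores with piroxicam than with vehicle, with gastric erosions and small intestinal ulcers, and possibly bleeding or perforation before day 29. Before ordering, we should switch to rofecoxib at about 5 mg/kg daily and confirm COX-1 sparing with serum thromboxane B2. Under your assumption, scores should then be low and similar in both groups.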